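Does harder milling always give a better product? When frozen, dried root is pulverised by a magnetically driven impactor, the top rate can leave coarser powder than a middling one. Possibly the field reverses before each stroke is complete, softening the blow.

Premixed magnesium phosphate bone cement also punishes zeal. Finer powder reacts no more completely, and largely sets into a different, water-poor mineral, probably because water enters less easily. In each case, an extreme setting misrepresents what the material can do.

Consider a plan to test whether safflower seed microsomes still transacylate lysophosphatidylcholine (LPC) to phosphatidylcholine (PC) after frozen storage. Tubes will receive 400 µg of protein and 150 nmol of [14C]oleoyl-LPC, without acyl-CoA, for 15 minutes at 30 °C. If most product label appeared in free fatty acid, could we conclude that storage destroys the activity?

This test relies on one forceful condition, and beyond an optimum, extra force can favour a rival outcome. Here LPC dose corresponds to milling effort, and fatty acid to the unwanted mineral. Safflower microsomes hold about 14 nmol of LPC per mg, or 5.6 nmol per tube, so the addition is some 27 times their own supply. A large excess can itself make hydrolysis dominate, although the effect is sparsely documented and unexplained. The freezer could be blamed unjustly.

Match the dose to the membranes instead. Measure their endogenous LPC per tube, E, by thin-layer and gas chromatography, and add an amount, A, no greater than that, probably 4–5 nmol. Compare fresh and stored preparations, counting diacylglycerol as a probable onward product of PC. Before reporting nanomoles, multiply the stock specific activity by A/(A + E), or amounts will be about twofold low.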